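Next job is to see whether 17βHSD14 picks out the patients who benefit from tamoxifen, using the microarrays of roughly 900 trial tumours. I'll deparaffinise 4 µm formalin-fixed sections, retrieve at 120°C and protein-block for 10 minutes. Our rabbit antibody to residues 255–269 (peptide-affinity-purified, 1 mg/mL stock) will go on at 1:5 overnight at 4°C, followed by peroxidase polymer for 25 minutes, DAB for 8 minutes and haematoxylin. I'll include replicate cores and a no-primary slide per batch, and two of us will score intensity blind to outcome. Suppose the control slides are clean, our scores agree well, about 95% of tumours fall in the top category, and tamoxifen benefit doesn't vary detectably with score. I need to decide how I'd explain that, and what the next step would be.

Consider what an antibody molecule meets on the section. A 1:5 dilution gives 200 µg/mL, about 1.3 µM, whereas affinity-purified antibodies are typically used at roughly 0.5–5 µg/mL. With nanomolar affinity, it fills accessible 17βHSD14 sites early in the incubation. The vast surplus then spends the night sampling proteins exposed by retrieval at 120°C. At this concentration, even micromolar interactions become substantially occupied, and enough can survive washing to be detected. Peptide purification does not remove antibodies that also recognise similar sequences, and a ten-minute block offers limited protection. Off-target staining is therefore likely to be large enough to obscure real differences.

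Next, the polymer amplifies whatever rabbit IgG remains. During eight minutes in DAB, both modestly and heavily loaded cells can become dark enough to reach the top score. Saturating the true antigen would not itself erase differences in abundance, but background and this chromogen ceiling would.

The controls cannot exclude either effect. A no-primary slide tests only the detection system, while replicate cores and two observers will readily agree on uniform overstaining. Uniformly high expression is possible, but cannot be inferred under these conditions. Moreover, only about 45 tumours would lie outside the top category, split between treatment arms, leaving very little power to detect an interaction.

The likeliest explanation is an overconcentrated primary antibody producing non-specific, ceiling-level staining, so the result would leave the predictive value of 17βHSD14 untested. Before using the trial arrays, titrate from about 1:100 to 1:5,000 on spare tumours and formalin-fixed cell pellets with known high and absent expression, ideally including a knockout. Add concentration-matched rabbit IgG and peptide competition, recognising that competition alone does not prove specificity. Choose conditions that leave negatives blank and spread tumours across the scale, then stain the arrays and test the treatment-by-score interaction. If no dilution achieves this, change antibody.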